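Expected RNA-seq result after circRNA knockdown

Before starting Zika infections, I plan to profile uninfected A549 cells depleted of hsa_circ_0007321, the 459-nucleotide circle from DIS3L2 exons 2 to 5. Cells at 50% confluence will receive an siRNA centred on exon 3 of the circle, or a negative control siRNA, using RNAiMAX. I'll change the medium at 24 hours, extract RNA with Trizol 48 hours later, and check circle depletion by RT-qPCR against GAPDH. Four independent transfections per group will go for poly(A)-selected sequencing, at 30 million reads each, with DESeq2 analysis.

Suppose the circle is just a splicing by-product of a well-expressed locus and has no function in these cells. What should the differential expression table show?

Let's follow the siRNA into the cell. Within hours, its guide strand is loaded into Argonaute and is searching the cytoplasm for exon 3. It finds that sequence in the circle, but also in linear DIS3L2 mRNA, and cannot tell them apart. Only the junction joining exon 5 back to exon 2 is unique to the circle.

Could the loss of mRNA be too small to matter? That is unlikely, because an siRNA that depletes the circle should also cut the message efficiently. Over 72 hours, the protein is turned over and diluted by division, so we harvest cells short of an exonuclease that clears uridylated RNAs. Our circle qPCR looks successful, while poly(A) selection discards most circles and measures the depleted message.

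Even with a functionless circle, then, we should expect DIS3L2 among the strongest downregulated genes, down roughly 70 to 90% with good transfection. There will probably be secondary changes from its loss, perhaps modest, plus some seed-mediated off-target hits. None would demonstrate circle function. Before sequencing or infecting, we should switch to siRNAs spanning the back-splice junction and confirm that the circle falls while linear DIS3L2, measured outside exons 2 to 5, holds steady.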